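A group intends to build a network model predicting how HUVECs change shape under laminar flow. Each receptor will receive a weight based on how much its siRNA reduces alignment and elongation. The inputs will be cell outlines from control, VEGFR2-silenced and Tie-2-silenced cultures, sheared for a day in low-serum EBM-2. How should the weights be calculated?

Start with what an outline records: the response of a cell, with a given amount of receptor, in a given medium. For a shape score S, the measurable effect is therefore

D(medium) = S(control, medium) − S(knockdown, medium).

Using D as a general weight assumes that the medium cancels in the subtraction. For VEGFR2 it does not. Knockdown suppresses alignment and elongation in M199 and neither in EBM-2, even with equal serum and no growth supplements. Tie-2 knockdown suppresses them in both. The planned inputs would thus keep Tie-2 in the model and give VEGFR2 a weight near zero.

Exposing that dependence requires a second subtraction:

I = D(M199) − D(EBM-2).

Its four terms dictate the design. Run control and silenced cells in each medium, holding donor, serum and shear constant so that I isolates the basal medium. Confirm knockdown and intact monolayers, then test I against zero for both shape measures.

Because the mechanism is unknown, I cannot be assigned to a particular pathway. Fit medium-specific weights, and label each prediction with its medium and shear.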